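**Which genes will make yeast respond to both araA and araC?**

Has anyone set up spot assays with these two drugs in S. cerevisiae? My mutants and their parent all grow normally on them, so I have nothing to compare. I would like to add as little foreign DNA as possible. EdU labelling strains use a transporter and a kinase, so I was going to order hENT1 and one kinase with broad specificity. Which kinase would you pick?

**Best answer:** Pick two and skip hENT1. Use human ADK (adenosine kinase) for araA and human DCK (deoxycytidine kinase) for araC. Your cells mainly fail at attaching the first phosphate, and relying on DCK for both drugs risks a weak araA response. Yeast's own uptake is enough on defined medium with thiamine, adenine, uracil and leucine left out, so make sure your strains can grow on that. This is established for W303, so check yours using a Pol δ proofreading mutant carrying both genes. Add hENT1 if sensitivity stays poor despite confirmed expression.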